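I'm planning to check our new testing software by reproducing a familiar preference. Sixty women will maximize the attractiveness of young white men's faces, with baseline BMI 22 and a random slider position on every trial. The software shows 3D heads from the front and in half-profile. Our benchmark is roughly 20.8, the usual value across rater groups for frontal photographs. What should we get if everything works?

Many people would worry that raters will stay near wherever the slider starts, but your random positions keep that from favouring any one weight.

I would look instead at where the benchmark earned its reputation. It repeats well within one method, and you are applying it to another. Repeats that share a method all inherit its influence, so their scatter understates how far the answer can move. Population geneticists see something comparable when one computer run gives a precise estimate of heavy migration and an independent run reverses its direction, probably because the data say little about direction.

Your counterpart of that single run is the frontal photograph. Agreement among rater groups cannot vouch for another display, and by demanding 20.8 you could reject working software for reading too high.

Expect a little over 22. For men's faces like these, two-view 3D raises the preferred BMI by about 1.4 units and removes the apparent liking for slimming. The reason is unknown, and the figure rests on limited evidence, so don't make it a pass mark. Add frontal photographs of the same men, randomize the block order, and compare only that condition with your benchmark. Then inspect the individual 3D settings to confirm that they cluster, because random responding would also average about 22.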